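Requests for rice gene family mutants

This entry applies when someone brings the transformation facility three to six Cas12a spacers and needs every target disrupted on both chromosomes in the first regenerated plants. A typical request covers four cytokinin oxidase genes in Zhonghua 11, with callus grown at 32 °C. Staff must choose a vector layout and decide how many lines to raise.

1. Build every guide as hammerhead-crRNA-HDV. Despite Cas12a's self-processing, arrays with only terminal ribozymes can leave most plants incomplete, even when strongly expressed.
2. Join the units under their own maize ubiquitin promoter, driving the nuclease separately, because near-complete knockout requires both individual ribozymes and a dedicated cassette.
3. Sequence at least 30 independent lines on first use, because evidence is limited and labs disagree. Record the fraction f biallelic at every target.
4. Thereafter raise at least ln(0.05)/ln(1-f) lines, which gives a 95% chance of one complete mutant.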